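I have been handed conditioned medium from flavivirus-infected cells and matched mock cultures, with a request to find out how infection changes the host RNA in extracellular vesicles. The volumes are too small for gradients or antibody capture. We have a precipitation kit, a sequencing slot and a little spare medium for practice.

A quick precipitation would credit vesicles with RNA that came down in virions, and only in the infected group. I could discard viral reads, but I would still have lost depth and could not recognise any host RNA the virions brought.

RNase alone cannot get through their envelopes. However, moderate heat disrupts virions more easily than vesicles. Since heat alone leaves trace genomes, I need the enzyme already present when the particles open.

Every sample, including each mock, will go through these steps:

1. I will clarify the medium for 1 hour at 5,000 × g and 4°C.
2. I will add RNase A to 1 U/mL, avoiding detergent, which would open vesicles too.
3. I will hold the tubes at 56°C for 1 hour.
4. I will pellet denatured serum protein for 15 minutes at 3,000 × g and 4°C, keeping the liquid.
5. I will precipitate that liquid with ExoQuick-TC according to its instructions.
6. I will remove all supernatant and lyse immediately in strong denaturant, so leftover RNase cannot reach the cargo.

The spare medium goes first, divided into untreated, heat-only and heat-plus-RNase aliquots. I need the untreated pellet positive, and the fully treated pellet negative, by both plaque assay and viral RT-PCR. Everything stays in containment until inactivation is confirmed.

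For vesicle survival, I will look for intact particles of about 100 nm by electron microscopy, blot for CD9, CD63 and Hsp70, and use an RNA-selective stain. Selective cargo loss has not been ruled out, so I will also run RT-qPCR for several host RNAs in treated and untreated mocks. Some decline could simply be external RNA disappearing.

My report will describe mixed vesicles rather than pure exosomes. It cannot say whether untreated vesicles carry viral RNA.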